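Can a quality rule throw away good material? In bacterial surveys, an abundance cutoff tuned on a control containing only plentiful species removes sequencing artefacts. Applied to natural samples, it also removes real, rare organisms, and diversity comes out too low.

In HIV research, antibodies usually count as active when they halve infection. Some reproducibly block only a third, at any high dose, and their activity goes unrecorded. Each standard asks for something that one kind of true positive cannot supply.

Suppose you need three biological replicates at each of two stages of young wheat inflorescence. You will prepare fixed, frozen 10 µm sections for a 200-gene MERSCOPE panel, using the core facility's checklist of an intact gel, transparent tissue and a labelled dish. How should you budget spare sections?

The transparency item, inherited from animal work, is such a standard. Like the partial antibody, wheat stops short, probably because its walls remain. No number of spares compensates for a test that may reject them all.

Visible wheat sections can decode well. Budget spares for variable RNA integrity, adhesion and transcript capture, and qualify slides as follows.

1. Before hybridization, image autofluorescence at 10× in the DAPI channel. Photobleach in 70% ethanol for 3–8 hours and compare at matched settings.
2. After embedding, clear with proteinase K for one day at 47 °C.
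3. Hold in enzyme-free clearing buffer at 37 °C for one to four days.
4. Recheck autofluorescence on the run day, and bleach 3 hours more if it is high.
5. Stain with DAPI and PolyT. Load when background has fallen and nuclei are distinct, even if the tissue remains visible.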